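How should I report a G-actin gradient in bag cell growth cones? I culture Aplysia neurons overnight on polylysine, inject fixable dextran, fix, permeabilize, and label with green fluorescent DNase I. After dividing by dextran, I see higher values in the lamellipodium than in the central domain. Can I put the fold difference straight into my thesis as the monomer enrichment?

First measure how much staining survives when the monomer is gone, because DNase I also sticks to pointed ends and mitochondria.

Permeabilize about a dozen sister cones alive for 3–5 minutes. Use 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, brought to about 1000 mOsm with salts and sucrose. Rinse once and fix. Stain alongside fixed-first cones at 5 µg/mL, keep imaging settings constant, subtract background, and repeat across cultures.

In each domain, calculate f = mean extracted DNase I/mean fixed-first DNase I. Leave out dextran, which extraction removes. Report both fractions next to your fold difference.

You might expect the filament-rich lamellipodium to retain most, but the center tends to, and its mitochondria also displace dextran. If your central f is higher, your number is probably conservative. If peripheral f is higher, the gradient could be an artifact. Support for the usual direction is limited, so trust your own fractions.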